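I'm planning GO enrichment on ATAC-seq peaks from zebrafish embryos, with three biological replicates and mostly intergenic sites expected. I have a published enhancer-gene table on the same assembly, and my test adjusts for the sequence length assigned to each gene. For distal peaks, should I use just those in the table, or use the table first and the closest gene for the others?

Best answer: Most people would worry that genes beside large deserts will collect peaks by chance, but your length adjustment deals with that.

I'd look instead at making prior documentation a condition for using data. Where the documentation is sparse, most of what fails that condition may be perfectly good, and removing it weakens any search for an overall trend. Your table probably omits many working enhancers, so real developmental programs could appear unenriched.

I'd take your second option. With human peaks, a link map needs the nearest-gene fallback to outperform proximity alone. For zebrafish that is a reasonable suspicion, which you can check by scoring both maps and a nearest-gene baseline on ChIP-seq from factors with known GO annotations. To build the map, leave enhancer edges as published, because stretching them to 1 kb tends to do harm in human data. Then apply the table's links, and assign every leftover peak to the nearest start site.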